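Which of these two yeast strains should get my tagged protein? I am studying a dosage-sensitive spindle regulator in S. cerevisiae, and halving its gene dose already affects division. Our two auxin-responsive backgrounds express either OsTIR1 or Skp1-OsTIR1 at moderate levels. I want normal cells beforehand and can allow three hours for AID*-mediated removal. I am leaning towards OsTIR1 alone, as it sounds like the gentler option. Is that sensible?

Start with Skp1-OsTIR1, which is likely to be the gentler one in budding yeast. Easier ligase assembly and the fission yeast precedent suggest otherwise, but here the fusion can weaken degradation. It tends to preserve starting abundance and needs two to three hours for depletion. Plain TIR1 acts faster but can strip away around a third of your protein without auxin. Support comes from only a little reporter work, so check uninduced abundance against the same tagged strain without a receptor, and confirm that your protein is gone by three hours.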